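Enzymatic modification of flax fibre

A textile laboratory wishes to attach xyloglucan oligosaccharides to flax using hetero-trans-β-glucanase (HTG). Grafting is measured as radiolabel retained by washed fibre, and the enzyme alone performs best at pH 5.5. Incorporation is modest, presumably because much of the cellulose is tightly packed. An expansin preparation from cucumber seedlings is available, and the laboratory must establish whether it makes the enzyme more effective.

The comparison must span a range of pH values. An expansin can add nothing detectable at an enzyme's optimum while stimulating it elsewhere, so a test at 5.5 alone risks discarding a useful protein. The bacterial expansin EXLX1 tends to help HTG most near 4.5. That pattern has only limited support from unpurified proteins in vitro, and a cucumber preparation needs its own profile.

First, lay out pH 4.5, 5.5, 6.0 and 6.8, with at least three expansin reactions and three matched-buffer controls at each, plus inactivated-enzyme blanks. Storage buffers alter pH, so measure it in enlarged mock mixtures. Include both untreated fibre and washed fibre pretreated with 6 M NaOH, which can make cellulose a much better HTG substrate.

Second, follow incorporation at 22°C for up to 24 hours, and select an enzyme dose and time that give linear progress at all four values.

Third, assemble the reactions, using amounts suited to filter paper as a starting point. Wet 20 mg of fibre with 20 µL of buffer with or without 0.4 µg expansin. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin, and incubate as selected.

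Fourth, quench with formic acid. Extract adsorbed label with 6 M NaOH for 12 hours at 20°C and another hour at 100°C. Face protection and alkali-resistant vessels are essential. Wash under running water overnight before drying and counting.

Fifth, express blank-corrected enhancement at every pH as both a ratio and a difference of rates. A large ratio over a feeble baseline may represent little product.

Finally, validate the effect at a responsive pH. It should rise through 0, 0.4 and 0.8 µg expansin, with no product from expansin alone. Persistence in excess albumin (16.7 mg/mL) argues against simple blocking of enzyme adsorption. Loss of stimulation with soluble xyloglucan or mixed-linkage glucan supports an effect on cellulose accessibility.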